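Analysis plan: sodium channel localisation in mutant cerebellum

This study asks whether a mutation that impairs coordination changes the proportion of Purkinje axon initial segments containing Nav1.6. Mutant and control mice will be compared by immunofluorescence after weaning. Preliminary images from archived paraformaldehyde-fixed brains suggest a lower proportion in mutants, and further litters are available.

**Status of existing data.** The archived images will support no claim of loss or reduced levels without restaining. Paraformaldehyde or a weak antibody can undercount one genotype more than another, even with matched handling and blind scoring.

**Primary material.** New mice will be perfused with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, with overnight postfixation. The Nav1.6 antibody and dilution will be selected on control sections.

**Outcome.** Each animal will contribute one value: 100 × Nav1.6-positive segments / segments identified by a Kv1.2-positive pinceau. Pinceaux must be present in both groups. Ankyrin-G will serve only for length measurements, because its abundance in the granule layer confuses identification.

**Decision rules.** Groups will be compared only once nearly all control segments are positive. A deficit that disappears will be attributed to detection. We will not credit glyoxal specifically without varying the fixative alone, since its independent benefit is unestablished. Equal percentages will not be taken to mean equal channel amounts, and functional claims will require recordings.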